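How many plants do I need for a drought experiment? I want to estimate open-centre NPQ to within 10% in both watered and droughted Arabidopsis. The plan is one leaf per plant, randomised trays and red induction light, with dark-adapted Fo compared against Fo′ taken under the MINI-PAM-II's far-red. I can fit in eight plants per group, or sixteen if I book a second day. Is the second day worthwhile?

Best answer: Replication shrinks only the errors that vary between plants, and your design has room for one that doesn't. Every test reading is made with an auxiliary lamp on, and every reference with it off. If operating the lamp alters the instrument, all your differences move the same way, and averaging just tightens the interval around the wrong value.

This fluorometer's far-red can slightly intensify its measuring light. Fo′ then reads too high, and because it lies only a little below Fo, a 2% artefact can remove a quarter or more of the open-centre NPQ. Both groups could miss your target however many plants you grow, with the less quenched group losing proportionally more.

So settle the number after a short pilot:

- At your exact settings, measure an inert fluorescent standard with and without far-red. Divide every far-red reading by that on/off ratio.
- Subtract the photosystem I signal, either measured or tested over a range around 30% of Fo.
- On a few plants per group, record F′ and Fm′ every 30 seconds over five minutes of recovery, with actinic light off and centres reopened.
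- Fit Fm/F′ − 1 against Fm/Fm′ − 1 separately for each leaf.

Each slope estimates the open-to-closed NPQ ratio. Once the slopes agree with the corrected direct ratios, use the scatter of the corrected values to choose between eight and sixteen.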